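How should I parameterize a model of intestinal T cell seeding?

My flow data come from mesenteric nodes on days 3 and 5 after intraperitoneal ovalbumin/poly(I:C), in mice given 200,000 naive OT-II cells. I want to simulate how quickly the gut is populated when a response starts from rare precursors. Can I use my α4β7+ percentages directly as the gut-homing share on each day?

Best answer: Large OT-II transfers inflate the nodal α4β7+ share on day 3, although competition for priming would suggest the reverse. Your simulation would therefore send too large a share toward the gut early. Run 5,000-, 50,000- and 200,000-cell groups together on both days, estimate high minus low with confidence intervals, and fit the early parameter to the 5,000-cell nodes. Expect agreement by day 5. Don't rescale CXCR5 or exit terms, since neither shows a detectable dose effect. Support is limited to this receptor and regimen, so titrate before modeling others.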